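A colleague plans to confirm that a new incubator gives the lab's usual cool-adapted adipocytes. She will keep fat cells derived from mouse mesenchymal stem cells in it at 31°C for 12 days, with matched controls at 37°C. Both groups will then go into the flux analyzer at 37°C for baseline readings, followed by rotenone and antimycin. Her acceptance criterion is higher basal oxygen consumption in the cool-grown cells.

Run the check as planned, at 37°C only. A second assay temperature matters when these cells are compared for FCCP-stimulated capacity, since the adapted group's higher maximum is evident at 31°C and concealed at 37°C. Her criterion rests entirely on basal respiration, which is around 2.5 times the control rate at either assay temperature. An additional cool run would therefore add nothing to her decision. She should subtract the inhibitor-resistant rate, compare the two baselines, and accept the incubator if the cool-grown cells show the expected rise.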